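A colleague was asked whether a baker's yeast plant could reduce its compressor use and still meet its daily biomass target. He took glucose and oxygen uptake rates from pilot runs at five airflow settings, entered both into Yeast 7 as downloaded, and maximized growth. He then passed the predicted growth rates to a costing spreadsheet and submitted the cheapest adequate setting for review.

Such uptake data arise as falling airflow pushes yeast toward fermentation, raising the glucose-to-oxygen ratio. At high ratios, Yeast 7 overstates growth through a loop involving unsupported mitochondrial aspartate transport, so the cheapest settings may falsely appear adequate. He should keep both uptake constraints, set the bounds of r_1117 to (0, 0) everywhere, and recalculate. If only the low-airflow predictions still exceed pilot growth, he should minimize total absolute flux at optimal growth and trace surviving loops before touching ATP maintenance. The costing can then be redone.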